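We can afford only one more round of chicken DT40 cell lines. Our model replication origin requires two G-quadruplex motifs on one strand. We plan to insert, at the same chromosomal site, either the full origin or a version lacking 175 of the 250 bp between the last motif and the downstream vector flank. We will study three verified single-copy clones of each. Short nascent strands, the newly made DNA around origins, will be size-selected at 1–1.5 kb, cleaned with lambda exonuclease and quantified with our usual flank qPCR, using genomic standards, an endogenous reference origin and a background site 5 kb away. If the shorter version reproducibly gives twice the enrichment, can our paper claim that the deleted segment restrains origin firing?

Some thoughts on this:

The qPCR counts nascent strands of 1–1.5 kb that span the flank amplicon. That number depends both on how often the origin fires and on what fraction of its strands reach the amplicon. Is that fraction the same in both constructs?

The deletion brings the flank 175 bp closer to the motifs, which seems small beside the strand length. But if forks travel in both directions, the selected strands extend only about 500–750 bp on either side of the start. Suppose, for illustration, that these reaches are evenly spread and the amplicon's far end lies 650 bp away. About 40% of strands would cover it. At 475 bp, all would, giving a 2.5-fold rise with no change in firing. An amplicon very near the start would be much less affected, but I do not know its position, and the deletion could also move the start itself.

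Could clone variation produce the difference instead? Three verified single-copy clones at one site make that unlikely. What about uneven recovery or amplification? The reference origin, background site and genomic standards handle those well, although none registers a change in distance within the insert. Lambda exonuclease can stall at G-quadruplexes and spare ordinary DNA, but both constructs keep both motifs, so that alone should not favour either.

Would measuring at more positions settle things? It could reveal a shifted peak, yet even a real increase might come from bringing vector sequence nearer the motifs. To attribute restraint to the segment, I need to remove its sequence while preserving the spacing, and that must be built in this last round.

I would not make the claim from the planned comparison, because altered distance is a credible source of the whole twofold effect. Make the test construct by replacing the 175 bp with unrelated DNA of equal length and similar GC content, lacking quadruplex motifs, and measure shared amplicons on both sides. Higher enrichment on both sides would then support the claim.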